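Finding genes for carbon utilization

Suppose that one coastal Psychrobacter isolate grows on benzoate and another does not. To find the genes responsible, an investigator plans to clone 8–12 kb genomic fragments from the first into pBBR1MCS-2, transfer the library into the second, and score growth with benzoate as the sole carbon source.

A library can reveal genes only if its vector establishes in the recipient, and a broad host range does not guarantee this. Although pBBR1MCS-2 works in Psychrobacter sp. D2, there is anecdotal evidence of failure in other strains, and experience differs among laboratories.

The recipient should therefore be tested before any fragments are ligated. Mate in the empty vector, with no-donor and no-recipient controls. If available, include pPS-BR, a derivative carrying a native Psychrobacter replicon. Success means clear control plates and recovery of the plasmid from colonies identified as Psychrobacter.

The replicon in pPS-BR comes from a large plasmid, making it a reasonable starting point for long fragments, although no advantage over small-plasmid replicons has been demonstrated. Its capacity of roughly 13 kb rests on just one insert, so digest several recovered clones to confirm that they remain intact.

Build the library in the plain vector if it passes. If only the shuttle passes, build it there and maintain kanamycin selection throughout the screen.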